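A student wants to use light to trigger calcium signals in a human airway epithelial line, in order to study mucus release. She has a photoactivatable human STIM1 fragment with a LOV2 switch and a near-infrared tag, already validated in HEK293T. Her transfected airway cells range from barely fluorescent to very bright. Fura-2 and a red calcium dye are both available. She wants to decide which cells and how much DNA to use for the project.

**Question 1. Can she assume that the brightest cells will give the largest signals?**

No. The fragment forms no pore and must work through whatever Orai the host provides. In the β-cell line HIT-T15, strongly expressing cells can respond less than weakly expressing ones, although HEK293T cells respond almost without exception. Picking bright cells or adding DNA could thus hide a functional tool. The evidence is confined to that line, and the actuator alone works well in several other cell types, so she has to measure the relationship in hers.

**Question 2. How should she measure it?**

She should use the red dye, since the ultraviolet light used for Fura-2 can switch on LOV2. With Fura-2, only the first ratio frame would represent rest. She should transfect parallel dishes with the fragment alone and with a single transcript encoding both the fragment and human Orai1. Above all, she must sample the entire range of tag intensity and retain cells that do nothing.

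For each cell, she records F0 before stimulation and F after about 100 seconds of blue light, adjusting that common time point to the kinetics. She then plots (F − F0)/F0 against tag intensity, examines the curve, and tests the correlation two-sided. She also plots F0 against intensity, because elevated baselines reduce normalized values. Nuclear NFAT in dark-fixed cells would point to activity without light.

**Question 3. How does the outcome decide her protocol?**

If the fragment alone works throughout the range, she can use it at a modest dose. If its responses slope downward, she should reduce expression or adopt the Orai1 construct, after verifying that it rescues bright cells. A species-matched channel should largely remove the dependence on expression, and no upward slope is required. For questions about the epithelium's own Orai, she should only titrate the fragment.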